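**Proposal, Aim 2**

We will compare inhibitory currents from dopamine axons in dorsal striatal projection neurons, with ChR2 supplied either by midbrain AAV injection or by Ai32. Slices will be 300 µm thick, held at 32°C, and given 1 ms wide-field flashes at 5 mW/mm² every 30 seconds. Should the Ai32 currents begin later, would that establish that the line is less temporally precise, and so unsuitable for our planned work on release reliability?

**Review**

This aim uses an average to stand in for a variability. The two can move independently. A process that runs late by the same amount each time is exactly as repeatable as one that runs promptly, and only the fluctuating part of a delay costs precision.

The lateness here would probably arise because lower ChR2 expression slows the approach to threshold. With a flash this strong, the axons plausibly still fire consistently, and summing over many of them may smooth what variation remains. Treating a later onset as evidence of imprecision would overestimate jitter, and could lead you to abandon a usable line.

A longer latency would establish only that the currents start later. For this pathway and stimulus, the expected outcome is a shifted mean in Ai32 mice, with jitter similarly low in both groups. Please state those as two predictions. Measure flash-to-onset time in every sweep, since averaged traces conceal the variation, and use each cell's standard deviation as its jitter. Compare means and standard deviations in separate Mann–Whitney tests. Include confidence intervals, because the existing evidence is too limited to exclude a small jitter difference, and judge the line's precision from the interval for jitter.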